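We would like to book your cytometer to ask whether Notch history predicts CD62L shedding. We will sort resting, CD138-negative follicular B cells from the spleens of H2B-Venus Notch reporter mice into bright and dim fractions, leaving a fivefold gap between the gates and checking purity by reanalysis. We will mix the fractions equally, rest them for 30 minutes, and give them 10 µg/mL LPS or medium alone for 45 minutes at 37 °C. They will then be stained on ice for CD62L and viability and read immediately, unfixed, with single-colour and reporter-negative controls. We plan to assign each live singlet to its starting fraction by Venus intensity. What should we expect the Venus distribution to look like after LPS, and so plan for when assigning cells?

Assignment by Venus requires each cell to keep roughly its sorted brightness for the 75 minutes of rest and stimulation. H2B-Venus is built into chromatin and turns over slowly, which is why it records past Notch activity. It is diluted mainly by division, and resting B cells need a day or so to begin dividing after LPS. Removal from their Notch ligands in the spleen should therefore leave the bright cells bright.

Could dim cells gain enough signal to cross the gap? Even if LPS induced the reporter immediately, transcription, translation and fluorophore maturation would use up much of the 45 minutes. The little new fluorescence would have to carry a cell across a fivefold interval. Substantial cell enlargement, with its added autofluorescence, also takes many hours.

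The measurement deserves as much attention as the biology, since a shift in apparent Venus that tracked CD62L loss could manufacture the association being sought. Spillover from the CD62L stain could do that in principle, but the single-colour controls allow compensation, and a modest residual error would not bridge these gates. The protease that sheds CD62L acts at the cell surface and has no access to a nuclear protein. Venus can be dimmed by fixation or by acidification in dying cells, but these samples are unfixed, read promptly and gated for viability. Singlet gating removes bright and dim cells stuck together, and reanalysis will show any sorting impurity.

Some spreading beyond the original gate edges is normal whenever sorted cells are measured again, and absolute intensities will differ between the sorter and the analyser. Neither effect should merge populations that start this far apart, and the medium-only sample already shows where they fall on the day.

The expectation, held with high confidence, is two well-separated Venus peaks after LPS, in essentially the same positions and proportions as in medium. The booking should go ahead as planned, with one boundary placed in the valley of the medium-only sample and applied to both conditions.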